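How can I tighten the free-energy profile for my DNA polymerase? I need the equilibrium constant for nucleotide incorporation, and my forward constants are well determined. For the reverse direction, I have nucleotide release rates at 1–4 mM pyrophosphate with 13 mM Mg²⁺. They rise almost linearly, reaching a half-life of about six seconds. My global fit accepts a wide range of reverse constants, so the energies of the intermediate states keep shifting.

Nearly linear rates arise when pyrophosphate is below half-saturation, so your data fix kmax/Kd,app but neither constant separately. Extend to about 12 mM before refitting. That exceeds magnesium pyrophosphate's roughly 5 mM solubility, but precipitation takes around 30 seconds. Premix pyrophosphate with metal-free enzyme–DNA, start with Mg²⁺, and finish sampling before turbidity appears in your buffer. Enter the rates without scaling for calculated metal occupancy. If nucleotide release limits them, they can stay hyperbolic, and scaling would bias your energies. Evidence across enzymes is thin, so check the highest point with extra Mg²⁺.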